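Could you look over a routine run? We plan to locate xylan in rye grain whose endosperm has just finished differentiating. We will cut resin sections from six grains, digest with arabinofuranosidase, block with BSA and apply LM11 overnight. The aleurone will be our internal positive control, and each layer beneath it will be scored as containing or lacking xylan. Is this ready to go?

I would pause over letting a signal in one place vouch for a blank in another. A molecule can be modified differently in different places, and if a modification hides the recognition site, that pool disappears while the control looks excellent.

People who isolate protein complexes meet this pattern. One antibody sees the protein α2δ1 in the starting extract and with one partner, yet misses it with others, possibly because sugars obscure its site. Your aleurone is like their starting extract. It shows that the antibody works, but you could still record deeper, xylan-bearing walls as empty.

That happens in differentiated oat, where arabinofuranosidase brightens the aleurone but leaves the next three or four layers almost unlabeled. NaOH reveals them strongly, probably by deacetylating the xylan. I can only suspect it in rye, so add an alkali series on neighboring sections. Use 2 M urea for 30 minutes to swell the walls, rinse, and start with 0.1 M NaOH for 30–60 minutes at room temperature. Wash until neutral before blocking, and score the layers only after comparing treatments at identical imaging settings.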